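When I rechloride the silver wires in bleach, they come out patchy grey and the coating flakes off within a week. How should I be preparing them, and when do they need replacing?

Patchy, flaking chloride usually means the silver was dirty or still carried old coating.

1. Rub the wire to bright metal with fine abrasive paper, clean it with ethanol, rinse, and avoid touching it.
2. Soak it in fresh, plain bleach for 15 to 30 minutes, until evenly dark grey. Overnight soaking can leave a brittle coat.
3. Rinse well in distilled water and store it dry and dark.

If it still flakes, electroplate it as the anode in 0.1 M HCl at about 1 mA per square centimetre until uniformly dark. Fire-polish the back ends of your pipettes too, because sharp glass scrapes the coating off.

Rechloride when you see bare silver or baseline drift. Replace the wire when it is pitted, brittle or still drifts after recoating.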